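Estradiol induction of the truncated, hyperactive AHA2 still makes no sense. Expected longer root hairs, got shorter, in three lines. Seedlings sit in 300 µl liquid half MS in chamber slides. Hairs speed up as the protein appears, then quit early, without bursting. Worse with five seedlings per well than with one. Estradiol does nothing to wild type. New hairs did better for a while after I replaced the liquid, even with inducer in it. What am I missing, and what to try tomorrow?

You're most likely missing the pH of the bath. Hyperactive AHA2 would speed growth at first, then acidify 300 µl of weakly buffered half MS until the hairs stall. That fits both the crowding effect and the temporary rescue with fresh liquid. Even the usual 0.5 g/L MES (about 2.5 mM) is too weak to prevent this.

Tomorrow, first test spent liquid from induced and uninduced wells with a microelectrode or narrow-range strips. A fall from 5.7 to about 5 or below would support this. Then, with one seedling per well and matched uninduced controls, compare your usual medium with these treatments:

- Use 10 mM MES, adjusted to pH 5.7 with KOH, which should keep hairs growing and may well give the longer hairs you expected. Match potassium across the media with KCl.
- Replace the liquid every 30 minutes, keeping estradiol constant, which should also help.
- Put spent medium on wild type, both untouched and readjusted to 5.7. If only the untouched liquid stops hairs, it's acidity. If both do, you're looking at depletion or a released inhibitor.

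Record growth rate and duration separately, since final length hides the early boost. Recheck pH at the end, as even 10 mM may not hold in so small a volume.

If buffering only partly helps, move to several millilitres or perfusion. If hairs still quit under flow, the pump itself is probably overtaxing them, so try three- and tenfold less estradiol.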